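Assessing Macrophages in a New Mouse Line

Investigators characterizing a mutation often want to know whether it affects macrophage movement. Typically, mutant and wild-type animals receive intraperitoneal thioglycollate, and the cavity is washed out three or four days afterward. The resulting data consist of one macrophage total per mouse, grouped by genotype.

Matching totals can conceal a substantial migration defect. A plausible, though unproven, reason is that sluggish cells are slow both to enter and to leave.

Before reporting normal migration, perform two tests. First, randomize each genotype on day 4 to intraperitoneal lipopolysaccharide (1.25 µg) or PBS, and lavage after four hours. Confirm that wild-type counts fall, then compare the proportional declines through the genotype-by-treatment interaction on log counts. Second, whatever those counts show, measure transwell migration in cells never exposed to lipopolysaccharide. Both confidence intervals must lie within prespecified equivalence margins.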